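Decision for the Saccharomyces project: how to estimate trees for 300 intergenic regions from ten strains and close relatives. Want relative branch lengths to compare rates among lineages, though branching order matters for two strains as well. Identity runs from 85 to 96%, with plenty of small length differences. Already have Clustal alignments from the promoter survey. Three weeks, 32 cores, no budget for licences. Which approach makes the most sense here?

I'd realign the regions and estimate maximum likelihood trees in IQ-TREE. Clustal tends to force unrelated bases together around indels, which can inflate the branch lengths you want to compare. PRANK handles this better, both programs are free, and the job should take under a day on 32 cores.

Strip the old gaps, run PRANK with -F, and inspect about 20 alignments. Remove bad sequences and ragged ends, but trim lightly, since heavy trimming discards the fastest sites. Run one region per core with -m MFP -B 1000 -T 1.

Individual regions will give noisy branch lengths, so take your main rates from a concatenated analysis using -p, which shares relative branch lengths while letting each region have its own rate. Root on an outgroup and compare lineages by distance from their common ancestor. For regional comparisons, fix that topology with -te. If gaps are mostly one or two bases, check whether your rate ranking holds under a column-by-column indel model such as dnaml-epsilon. It may improve relative branch lengths even on Clustal alignments, though it overcounts longer gaps.

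For the two strains, keep gaps as missing data, as IQ-TREE does. Even at your identities, Clustal's merged columns can make that indel model worse at branching order, and PRANK may not remove the problem. Check gene and site concordance factors and compare with an ASTRAL tree. Introgression and mosaic ancestry are common in Saccharomyces, so even 100% bootstrap support can hide conflict. Recalculate rates without strongly conflicting regions.

Finally, repeat with MAFFT L-INS-i alignments. If the conclusions agree, you're done. If they don't, run BAli-Phy on 20 to 30 of the most sensitive regions, with two chains each, to average over alignment uncertainty. Start those in the first week to allow time for convergence.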